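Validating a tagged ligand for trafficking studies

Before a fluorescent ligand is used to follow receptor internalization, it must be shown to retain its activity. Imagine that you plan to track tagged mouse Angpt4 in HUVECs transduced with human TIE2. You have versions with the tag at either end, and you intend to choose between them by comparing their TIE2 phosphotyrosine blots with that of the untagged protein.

A validation assay must clearly detect the unmodified ligand. The conventional blot is a poor choice here because untagged mouse Angpt4 already gives a low signal, although it does activate TIE2 at intercellular junctions. Faint bands could lead you to reject a good fusion, or to accept a dead one because it resembles its parent.

Prepare confluent cultures with no addition, ANGPT1, untagged Angpt4 and each fusion. Apply the ligands at 500 ng/ml for one hour. Stain for total TIE2 and phospho-Tyr992 TIE2 in channels separate from the tag. Using confocal images of random cells from independent experiments, delineate a few hundred junctions per group and calculate the ratio of phosphorylated to total receptor. Both ANGPT1 and untagged Angpt4 should lift it above the unstimulated value.

The result applies to this dose and time. The readout's performance at other points in a trafficking time course remains to be shown, so carry the same controls there. Proceed with the fusion that raises the junctional ratio most nearly as the untagged protein does, and redesign the tag if neither raises it.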